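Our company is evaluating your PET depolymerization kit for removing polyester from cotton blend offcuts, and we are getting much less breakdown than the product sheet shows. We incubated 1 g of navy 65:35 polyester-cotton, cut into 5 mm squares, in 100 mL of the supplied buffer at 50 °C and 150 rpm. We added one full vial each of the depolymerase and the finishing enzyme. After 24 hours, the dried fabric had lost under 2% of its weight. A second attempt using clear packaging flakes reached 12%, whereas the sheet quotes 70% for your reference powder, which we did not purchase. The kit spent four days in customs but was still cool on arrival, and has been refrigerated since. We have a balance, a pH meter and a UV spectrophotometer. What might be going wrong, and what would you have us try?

The likeliest problem is the material. Polyester fibers are highly crystalline and resist enzymes, while flakes have much less surface area than powder. Your 12% suggests the kit is active.

Check the pH first, since released acid can stall digestion, and keep it at the sheet's value with dilute sodium hydroxide. Then compare detergent-washed, well-rinsed fabric with clear PET tray material, ground cold to under 0.5 mm. Follow weight loss and the absorbance of filtered, diluted samples at 240 nm, against enzyme-free controls.

If washing helps, fabric finishes were interfering. If only the tray digests well, your offcuts probably need melting, quenching and grinding, which damages cotton, so consider chemical separation if you want those fibers. If both digest poorly, ask us for reference powder to check for shipping damage.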